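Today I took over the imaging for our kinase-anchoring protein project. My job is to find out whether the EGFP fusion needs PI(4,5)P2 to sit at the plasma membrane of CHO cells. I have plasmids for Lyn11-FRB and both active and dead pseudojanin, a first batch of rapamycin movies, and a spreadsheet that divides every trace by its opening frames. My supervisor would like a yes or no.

Each movie begins after a cell has spent hours making Lyn11-FRB, which can itself reduce a protein's membrane pool. Any such loss precedes frame one, affects both enzyme groups and vanishes in the spreadsheet's division. Nobody knows how common this is, so I should look.

I need drug-free images of our fusion by itself, with anchor, and with anchor plus enzyme, at matched expression, DNA load and timing. Lipid sensors go elsewhere because they can compete. I'll take membrane and cytosolic means and leave L = 100 × M/(M + C) unnormalized. Separate free EGFP cells give my floor, and 100 × L(EGFP)/L(baseline) tells me what complete release would look like.

If the anchor changes nothing and L sits well above the floor, the movies report retention fairly. If L drops, I'll try less anchor, then recheck baseline and sensor release.

Before answering no, I'll run about 14 hours of constitutive 5-phosphatase IV without anchor, beside inactive enzyme and fusion alone. The PI(4,5)P2 sensor must detach while a phosphatidylserine sensor holds. Losing our protein only with active enzyme would support yes, though perhaps indirectly.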